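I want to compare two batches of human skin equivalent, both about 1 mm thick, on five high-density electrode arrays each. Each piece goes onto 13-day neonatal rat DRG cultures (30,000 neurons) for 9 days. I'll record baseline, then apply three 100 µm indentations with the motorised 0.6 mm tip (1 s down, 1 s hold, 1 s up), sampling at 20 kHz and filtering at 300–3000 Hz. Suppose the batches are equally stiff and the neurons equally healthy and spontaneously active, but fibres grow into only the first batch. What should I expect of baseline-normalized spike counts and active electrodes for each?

Let's imagine we end up misjudging the batches, although stiffness, health and spontaneous activity all matched. Those checks are made without stimulating the neurons, so the step they cannot see is what reaches the chip when the tip moves.

We could be counting mechanical artifacts as spikes. However, a one-second ramp produces mainly signals around a few hertz, far below our 300 Hz cutoff. Motor vibration or abrupt slips could get through, but they would have to cross threshold repeatedly to rival evoked firing. They would also tend to appear simultaneously across many electrodes, with waveforms unlike the baseline units, and equally in both batches. We can check that easily, and it is unlikely to dominate.

We could also be stimulating real neurons on the chip, which needs no ingrowth. We are indenting by a tenth of the thickness, and the load spreads as it travels down. As a rough estimate, strain is 10–20% near the tip and a few percent at the base, deforming a 20 µm soma by around a micrometre or less over a whole second. Directly poking DRG somata usually takes several micrometres, delivered quickly. Some sensitive cells or sheared neurites could respond, but matching the innervated batch would require this weaker stimulus to recruit as well as the deformation within the tissue. That seems less likely, and equal stiffness makes the second batch a good measure of it.

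We should therefore expect the first batch to rise above baseline in both spike counts and active electrodes during indentation, with the proportional rise probably larger for spikes. The second should stay near a normalized value of 1, perhaps with a small increase beneath the tip. We can't predict the fold change from these facts, but the first batch's excess over the second is the response we can reasonably attribute to innervation.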